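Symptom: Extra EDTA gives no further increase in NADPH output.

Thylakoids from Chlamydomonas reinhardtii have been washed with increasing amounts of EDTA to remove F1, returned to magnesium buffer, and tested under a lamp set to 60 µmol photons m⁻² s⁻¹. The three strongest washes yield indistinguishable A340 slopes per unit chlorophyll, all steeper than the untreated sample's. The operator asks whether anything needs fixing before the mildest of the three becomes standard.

Likely cause: Uncoupling has reached its useful limit. Once protons escape freely, removing more F1 cannot speed electron flow.

What to rule out: A similar pattern is misleading in dimly lit cyanobacterial preparations. There, EDTA washes away phycobilisomes as it uncouples, and the falling light absorption hides much of the improvement until purified antennae are supplied. Chlamydomonas is a green alga and lacks phycobilisomes. Its light-harvesting complexes are integral membrane proteins, so this explanation does not apply and no reconstitution is called for.

Action: Adopt the mildest wash on the plateau after the routine uncoupler check. Run the treated membranes with and without 5 µM FCCP, alongside untreated membranes with FCCP. Keep chlorophyll and illumination the same, and correct each slope with a dark cuvette. If all three agree within normal assay variation, record the dose and proceed. If FCCP still accelerates the treated sample, some coupling remains and the wash should be repeated. If the treated sample lags even with FCCP, look for handling damage.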